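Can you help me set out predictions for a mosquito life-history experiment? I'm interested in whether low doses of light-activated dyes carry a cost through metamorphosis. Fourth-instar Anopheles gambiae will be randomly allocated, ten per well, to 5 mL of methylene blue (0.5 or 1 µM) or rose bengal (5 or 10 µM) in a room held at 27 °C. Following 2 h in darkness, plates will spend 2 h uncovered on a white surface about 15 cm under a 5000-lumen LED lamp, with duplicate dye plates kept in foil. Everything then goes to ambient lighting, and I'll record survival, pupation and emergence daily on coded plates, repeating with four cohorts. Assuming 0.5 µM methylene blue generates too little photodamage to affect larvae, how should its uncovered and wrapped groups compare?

With photodamage set aside, we need to ask what else differs between an uncovered plate and a wrapped one. Heat is the first candidate. A 5000-lumen LED emits roughly 15 W of light, giving perhaps 200 to 300 W per square metre at 15 cm if the beam is broad. A well of about 10 square centimetres then receives roughly a quarter of a watt. Shallow water, very dilute dye and a white backing absorb little of that, perhaps a tenth. Against heat losses of roughly 0.02 W per degree, we get about a degree of warming, perhaps two with heat from the housing. To harm fourth instars in two hours, we would need temperatures in the upper thirties. Even a 20% increase in developmental rate during exposure would advance pupation by less than half an hour, which daily scoring would barely register.

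The brightness itself could disturb the larvae, but we are giving them less visible light than full sun, with essentially no ultraviolet, and this species normally develops in shallow, sunlit pools. Some extra swimming is plausible, but a lasting cost is unlikely.

Then we have the covering. Open wells might lose roughly 0.1 to 0.3 mL in two hours, which concentrates the dye by only a few percent and offsets some of the warming. Wrapped larvae won't run short of oxygen, because they breathe at the surface and the air above each well holds far more than they use in that time.

So we should predict essentially the same survival, pupation timing and emergence in the uncovered and wrapped 0.5 µM methylene blue groups. Any effect of the dye that doesn't need light will be shared by both, and the lamp exposure as described is unlikely to create a difference of its own.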